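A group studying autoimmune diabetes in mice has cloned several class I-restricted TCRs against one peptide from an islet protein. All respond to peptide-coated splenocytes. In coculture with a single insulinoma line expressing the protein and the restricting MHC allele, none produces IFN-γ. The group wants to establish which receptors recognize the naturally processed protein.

Reporting that none does would confuse a target's limitations with a receptor's. Roughly, displayed epitope equals antigen supply multiplied by the cell's presentation efficiency. Activation requires this product to exceed the TCR's threshold. Peptide coating bypasses supply and processing, while one line samples just one product. Silence could therefore arise from supply, efficiency or threshold. It follows that both target factors must vary. Express the full-length protein in two unrelated, MHC-matched backgrounds, including a high expresser and antigen-negative controls. Reject a receptor only where another against that epitope responds specifically.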